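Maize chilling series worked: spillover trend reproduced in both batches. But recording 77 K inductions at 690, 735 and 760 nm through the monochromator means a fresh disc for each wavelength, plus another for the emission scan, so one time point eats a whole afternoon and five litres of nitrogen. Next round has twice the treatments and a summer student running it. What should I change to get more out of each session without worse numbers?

Record all the wavelengths at once by replacing the monochromator with a fibre CCD spectrometer, borrowed if possible. One disc then gives all three inductions, and the final frames at Fm give the emission spectrum. That cuts four discs to one and should improve the numbers, because differences between discs no longer enter your wavelength comparisons.

I'd set up the next round like this:

- Collect about 650 to 800 nm every 50 to 100 ms, using a blue LED and a long-pass filter on the detector. Dim the light until the rise takes 10 to 20 seconds, and start recording before it comes on so you catch Fo.
- Subtract a dark spectrum, average about 10 nm around each wavelength, and check that 735 nm doesn't saturate at Fm.
- Read PSI where Fv/Fm is lowest, probably near 750 nm, but check in control and chilled maize. PSII's emission tail mimics spillover and outlasts the PSI band, so its share is smallest there, though not zero.
- Dark-adapt and freeze all the discs for a time point together, then store them under liquid nitrogen in darkness. Load them in the dimmest light practical, since centres closed at 77 K largely stay closed.
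- Measure in batches in a lidded dewar and keep the holder cold, because recooling wastes nitrogen.
- Give the student fixed settings, a randomised treatment order and a control in every session, plus nitrogen training and a practice day. Spend some of the time saved on more plants per treatment.

If you can't get a spectrometer, run the emission scan on the disc that has just finished its induction, as it is already at Fm. Then replace 735 and 760 nm with one reading at the Fv/Fm minimum. Find it with a pilot from 730 to 780 nm in 10 nm steps, or use 750 nm if time is short. Those two changes halve the discs. A branched fibre with a second detector behind a 690 nm filter would get you down to one.

Before switching, run control and chilled leaves both ways, about four replicates each. Raw band ratios will differ between detectors, and moving the PSI wavelength may lower apparent spillover, but Fv/Fm at matching wavelengths and the spillover trend should agree.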